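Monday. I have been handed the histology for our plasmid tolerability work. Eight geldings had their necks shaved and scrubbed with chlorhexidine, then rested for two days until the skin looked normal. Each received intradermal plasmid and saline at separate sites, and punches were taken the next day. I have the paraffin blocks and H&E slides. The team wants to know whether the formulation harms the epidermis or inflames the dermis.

My instinct is to treat saline sites as healthy skin, but these were shaved and scrubbed three days before biopsy. Horse skin can look recovered by then and still carry microscopic ulcers and perivascular inflammation. I could blame the plasmid for that, or miss a real effect hidden within it.

So I will code the slides, score epidermis, papillary dermis and reticular dermis separately, and compare sites within each gelding. Only ulceration beyond the saline background counts against the plasmid. If both sites are similarly ulcerated, I must write that epidermal safety remains unresolved.

H&E may miss dermal differences, so I will also stain for calprotectin and average positive cells over five random fields per dermal layer, avoiding epidermis and hair sheaths, which stain too.

Did anyone collect prepared but uninjected skin, or untouched skin? I need both to pin the damage on preparation. Healing time is not established, so I will request them in a pilot. I will also try gentle clipping, with shaving postponed until just before biopsy, though that remedy is untested.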